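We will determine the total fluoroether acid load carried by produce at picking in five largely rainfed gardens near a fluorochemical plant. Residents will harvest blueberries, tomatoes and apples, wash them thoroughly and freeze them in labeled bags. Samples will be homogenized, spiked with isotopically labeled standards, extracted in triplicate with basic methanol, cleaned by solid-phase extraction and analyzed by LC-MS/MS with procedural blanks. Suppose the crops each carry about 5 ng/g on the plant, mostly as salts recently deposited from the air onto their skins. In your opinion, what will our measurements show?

Extraction and LC-MS/MS measure the fluoroether acids that remain in the sample when it is homogenized. Labeled standards correct for losses and matrix effects from the moment they are added, but cannot account for anything removed earlier. These acids form water-soluble salts, so a recent deposit on a waxy fruit skin is readily rinsed away.

That makes the residents' washing the decisive step. It would matter little if the compounds had entered through the roots and lay within the flesh, but here most of the load is on the surface, and thorough washing acts directly on it.

Your measurements will therefore probably fall well below 5 ng/g, reflecting the internal fraction plus whatever clings to the skin. As a rough illustration, if 80% is on the surface and washing removes 90% of that, you would find about 1.4 ng/g. Differences in washing technique and skin texture could also create apparent differences between gardens or crops that carried the same load. Tight triplicates, clean blanks and good recoveries would reveal none of this.

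To measure the load at picking, have residents freeze the produce unwashed in bags checked for these compounds. Homogenize it with any thaw liquid, and add a methanol rinse of the bag to the extract. If dietary exposure is also of interest, wash a paired portion by a fixed laboratory procedure and report it separately.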